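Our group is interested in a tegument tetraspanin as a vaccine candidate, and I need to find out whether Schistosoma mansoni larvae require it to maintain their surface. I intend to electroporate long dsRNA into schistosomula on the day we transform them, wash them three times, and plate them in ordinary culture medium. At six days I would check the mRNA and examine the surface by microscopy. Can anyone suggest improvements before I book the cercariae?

The usual approach treats the pulse as having loaded the worms, so that the leftover dsRNA can be washed off. Its flaw is that strong knockdown depends on that leftover dsRNA. With your schedule, a tegument transcript falls only to about half, and a gut transcript scarcely moves. You could see a normal surface and dismiss a good candidate that was never properly silenced. Simply keeping the larvae in dsRNA takes away more than three quarters of either kind of transcript, with no obvious benefit from pulsing first. The worms may get their dose by swallowing the medium, or the pulse may deliver poorly at a given setting.

Here is what I would do.

1. Put about 400 freshly transformed schistosomula into each well, in 1 ml of Basch Medium 169 with 5% serum.

2. Add long tetraspanin dsRNA to 30 µg/ml, without pulsing, and keep it there for all six days. This is the important change. If you replace any medium, replace its dsRNA too.

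3. Don't try to force the result with a huge dose. Above 90 µg/ml you hurt the worms and gain no extra silencing, which would be especially misleading when you are scoring surface damage.

4. Labs don't all agree on how these methods compare, so take some worms from the same batch through your electroporation protocol. Give each method its own irrelevant-dsRNA control, and repeat the whole comparison with at least one more batch.

5. On day six, measure the tetraspanin by qPCR against a stable reference gene, and calculate the fraction remaining relative to the matching control.

If the soaked worms show enough knockdown for your purpose, and no less than the pulsed ones, retire the cuvettes from this project and take soaked larvae to the microscope.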